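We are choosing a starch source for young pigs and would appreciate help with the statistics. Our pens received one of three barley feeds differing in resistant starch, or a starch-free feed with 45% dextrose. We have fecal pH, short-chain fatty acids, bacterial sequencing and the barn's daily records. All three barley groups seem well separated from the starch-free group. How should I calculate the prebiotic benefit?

Most people would subtract the control mean, but that could measure illness. In dogs, this much dextrose can cause diarrhea, probably osmotic, with raised pH, reduced fatty acids and altered microbiota. Evidence across labs is mixed and pigs may tolerate it, so first check your barn records for stool consistency, intake and growth. If control stools were normal, proceed. If those pigs had diarrhea, report it as the likely reason for the separation and compare only tolerated feeds. Be prepared for little difference among them if their resistant starch levels are all low.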